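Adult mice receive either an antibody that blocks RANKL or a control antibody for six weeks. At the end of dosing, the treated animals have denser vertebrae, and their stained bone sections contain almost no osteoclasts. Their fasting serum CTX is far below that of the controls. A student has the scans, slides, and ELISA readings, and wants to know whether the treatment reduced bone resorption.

**1. When can CTX misrepresent resorption in a dense skeleton?**

It can mislead when osteoclasts are plentiful but work poorly. Their numbers may keep CTX elevated, so those animals need a direct resorption assay.

**2. Which observation shows whether that applies here?**

The sections contain almost no osteoclasts, as expected when RANKL is blocked. There is no enlarged population to inflate the marker.

**3. How should the student proceed?**

She should read CTX normally, report the treated/control ratio with its confidence interval, and conclude that treatment reduced resorption by depleting osteoclasts.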